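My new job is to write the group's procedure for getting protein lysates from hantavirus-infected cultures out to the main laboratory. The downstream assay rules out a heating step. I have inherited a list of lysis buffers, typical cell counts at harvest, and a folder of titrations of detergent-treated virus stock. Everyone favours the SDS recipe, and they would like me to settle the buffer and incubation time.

None of those titrations involved infected cells, yet every real sample will. I cannot trust harshness to bridge that gap, because unheated 1% SDS can leave monolayers infectious. My first candidate is half an hour in the milder 0.5% NP-40, though its support is slim. I need to challenge our actual buffer with our heaviest infected harvest in the smallest volume, clear the detergent, and give survivors at least 7–9 days on fresh cells before an immunostained plaque assay. My saline and spike controls must grow. If any treated replicate grows, I reject the recipe. Otherwise, I request biosafety sign-off.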